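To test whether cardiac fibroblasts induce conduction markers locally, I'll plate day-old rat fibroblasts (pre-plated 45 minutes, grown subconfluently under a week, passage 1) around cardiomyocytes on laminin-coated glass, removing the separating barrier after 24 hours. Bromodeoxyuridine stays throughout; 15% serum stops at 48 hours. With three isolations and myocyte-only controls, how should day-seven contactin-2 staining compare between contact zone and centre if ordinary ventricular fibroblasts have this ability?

If I imagine this misleading me despite clean myocyte-only controls, I first suspect the fibroblasts' identity, which those controls cannot see. Stiff surfaces and serum push fibroblasts towards myofibroblasts, so I could be testing a different cell state. But these are neonatal, subconfluent, under a week in culture and at passage 1, and serum stops early. I expect some activation, though erasing the inducing ability would probably take a much fuller conversion. Smooth muscle actin staining would show its extent.

Next I wonder whether fibroblasts could reach the centre and flatten the contrast. Some will migrate, and some accompany the myocytes anyway, but bromodeoxyuridine and serum withdrawal restrain their expansion while leaving them able to signal. Scattered cells are unlikely to match the contact supplied by a whole fibroblast border.

So if ordinary ventricular fibroblasts have this local ability, I expect more contactin-2-positive cardiomyocytes and stronger staining at the contact zone on day seven, fading towards a centre that is near or slightly above myocyte-only levels. I would score within troponin-positive cells, and expect no comparable rim in the myocyte-only cultures.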